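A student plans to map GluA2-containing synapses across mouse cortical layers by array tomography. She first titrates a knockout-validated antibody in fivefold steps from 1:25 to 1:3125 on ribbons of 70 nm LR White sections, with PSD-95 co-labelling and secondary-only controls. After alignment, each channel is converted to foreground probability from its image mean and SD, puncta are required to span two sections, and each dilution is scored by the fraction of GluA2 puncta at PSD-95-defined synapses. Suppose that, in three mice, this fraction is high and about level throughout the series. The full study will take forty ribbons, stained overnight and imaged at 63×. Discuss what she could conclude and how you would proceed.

A level score across a 125-fold dilution range could mean that the antibody works equally well throughout, but that depends on what the score can register. Knockout validation makes off-target binding less likely, secondary-only sections address background from detection, and high overlap with PSD-95 supports synaptic labelling in this resin. Chance overlap in dense neuropil is unlikely to explain a high fraction by itself, given the thin sections.

The difficulty is that the denominator contains only GluA2 puncta that were detected. As antibody is diluted, synapses with few accessible receptors may lose their label and leave both numerator and denominator. The bright survivors still lie beside PSD-95, so the fraction can stay high while most synapses go uncounted. Converting each image using its own mean and SD further hides declining brightness, and cannot restore a punctum with no antibody bound.

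The two-section requirement adds to this selection. It usefully rejects isolated specks, but antibodies label mainly the surface of each section, and a small synapse may offer only a few epitopes on each. As a rough illustration, if detection per section falls from 90% to 50%, detection in both of two sections falls from about 80% to 25%. Because synapse size and receptor content can vary between layers, this loss could create or distort a laminar pattern. She can therefore conclude that the detected puncta are mostly synaptic, but not that the dilutions find equal numbers of synapses.

I am confident that the score alone risks selecting too dilute an antibody, although the loss is not yet demonstrated. Before staining forty ribbons, I would make one change: rescore the existing images for the fraction of PSD-95-defined synapses carrying GluA2, layer by layer. She should choose a dilution where that fraction has levelled off and her original score remains high. If it is still rising at 1:25, the map should be read as a lower bound.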